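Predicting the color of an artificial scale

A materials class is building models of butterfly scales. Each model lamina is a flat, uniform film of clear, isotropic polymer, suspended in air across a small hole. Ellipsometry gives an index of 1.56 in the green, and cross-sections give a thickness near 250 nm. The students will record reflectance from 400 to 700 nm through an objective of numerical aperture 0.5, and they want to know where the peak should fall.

Reflectance features of natural butterfly laminae often lie 40–80 nm to the red of positions calculated from their cross-sections, as if the layer were 20–25 nm thicker. Tilt and metal coating do not account for this. Findings vary between laboratories, so anyone working on real scales should check for the offset with paired sections and spectra.

That discrepancy concerns a biological structure being approximated as an ideal film. Its cause is unsettled, with sublayers, curvature and ridge birefringence among the candidates. The class, however, has a flat, homogeneous, isotropic polymer of measured index, which is just what the ideal equation describes. The ordinary calculation therefore applies, and borrowing the butterfly correction would put the prediction too far to the red.

Begin by confirming the thickness. View the sections edge-on, exclude any conductive coating, and take readings at several places on several films to obtain a mean and spread.

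Next, locate the maxima with λ = 2nd·cosθ/(m + ½). Here n is the index, d is the thickness, θ is the angle inside the film and m is an integer. At normal incidence, m = 1 gives 2 × 1.56 × 250/1.5, or 520 nm. The neighboring maxima fall outside the recorded range.

Then average the spectrum over the thickness readings and the cone of illumination. A numerical aperture of 0.5 lowers the peak wavelength by about 2.5%, bringing it to approximately 507 nm.

Report 507 nm with nothing added. Each nanometer of thickness moves this peak by about 2 nm, so a thickness uncertainty of 5 nm implies about 10 nm in wavelength. A thickness fitted from the spectrum can likewise be used as it stands.

Finally, compare the prediction with the recording. If they differ by more than the uncertainty allows, examine the thickness readings, the wavelength calibration and the mounting of the film.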